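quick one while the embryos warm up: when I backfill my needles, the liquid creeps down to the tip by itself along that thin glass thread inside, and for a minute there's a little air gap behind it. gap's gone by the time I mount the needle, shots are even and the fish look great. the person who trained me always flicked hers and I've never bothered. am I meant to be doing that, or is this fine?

It's fine, and you don't need to flick. That thread is a filament, put there to wick liquid to the tip, and the brief air gap is a normal part of filling. Flicking just dislodges bubbles or hurries things along, and yours are clearing by themselves, as your even shots confirm.

If a bubble ever does linger near the tip, hold the needle point down for a minute and give the shaft a gentle tap. Otherwise, carry on and go get your embryos.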